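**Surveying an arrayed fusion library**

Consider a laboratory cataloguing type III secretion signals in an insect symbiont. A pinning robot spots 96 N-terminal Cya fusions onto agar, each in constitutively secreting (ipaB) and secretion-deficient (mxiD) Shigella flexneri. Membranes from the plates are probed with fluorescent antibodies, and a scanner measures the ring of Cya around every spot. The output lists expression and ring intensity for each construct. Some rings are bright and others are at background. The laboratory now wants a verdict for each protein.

A fusion can be secreted without leaving a detectable halo around its colony. This remains true when a scanner reads the membrane, the fusion is expressed and the plate controls work. In a library rich in true substrates, colonies may miss roughly a third of the detectable signals. That estimate rests on limited evidence, and only retesting reveals the loss in a particular library.

Accept halos confined to ipaB as signals. Then take every other fusion into liquid culture, including those that read exactly at background.

Grow both strains to exponential phase and separate cells from medium. Concentrate the supernatant about 25-fold relative to the pellet, and immunoblot both for Cya. Reprobe for each construct. The cytosolic cAMP receptor protein must remain in the pellet to exclude lysis, and IpaD must appear in the ipaB supernatant to show that secretion works.

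Concentration can make a negligible amount of an abundant protein visible, so always judge release against expression:

Secreted fraction = (S/c)/(S/c + P)

Here S and P are unsaturated supernatant and pellet intensities, and c is the culture volume represented in the supernatant lane divided by that in the pellet lane. When c is 25, equally dark bands mean that only about 4% was released. There is no validated cutoff, so run known secreted and non-secreted fusions alongside.

A clear share released by ipaB but not mxiD means "signal". An expressed fusion that is absent from the medium, or leaves only a trace despite very high expression, means "no signal". Failed expression, a failed control or release by mxiD leaves the candidate unresolved. State the assay behind each verdict.

For remaining negatives, check the start codon against orthologs, remembering that a fusion may present a real signal poorly. Prediction software cannot replace the retest. Estimate false positives with fusions from the symbiont's cytosolic proteins, and seek separate evidence before claiming delivery into insect cells.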